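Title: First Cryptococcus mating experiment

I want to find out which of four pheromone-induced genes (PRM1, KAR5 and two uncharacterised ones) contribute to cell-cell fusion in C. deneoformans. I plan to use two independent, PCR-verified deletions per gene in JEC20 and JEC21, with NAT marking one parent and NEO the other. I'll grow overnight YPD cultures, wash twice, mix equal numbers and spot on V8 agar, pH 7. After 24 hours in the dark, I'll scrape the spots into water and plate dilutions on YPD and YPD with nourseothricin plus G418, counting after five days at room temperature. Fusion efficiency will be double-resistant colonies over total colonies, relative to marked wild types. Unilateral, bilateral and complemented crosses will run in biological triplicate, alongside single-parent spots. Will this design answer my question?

We can start by asking what has to happen for one double-resistant colony to appear. Two cells must find each other and fuse, and the product must then survive plating and keep both markers through many divisions. We want to measure fusion, but we count the outcome of that whole sequence.

Several possible worries are already covered. V8 at pH 7 in the dark suits this congenic pair, and 24 hours is early enough that recombinant spores should contribute little. Unfused parents stuck together should not grow on both drugs, because each remains sensitive to one. Single-parent spots reveal spontaneous resistance, bilateral crosses catch genes for which one working partner is enough, and independent deletions with complementation tie each phenotype to its gene.

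The harder issue is what happens after fusion. KAR5 is expected to act in nuclear fusion, and the two unknown genes could also act downstream of cell fusion. Cryptococcus can carry both markers as a dikaryon, and room temperature favours that state, so a karyogamy defect will not necessarily abolish colonies. However, we cannot assume that dikaryons establish colonies on selective YPD as efficiently as cells that become stable diploids. If unfused nuclei separate into different buds, those daughters each lose one resistance and stop growing. A mutant could therefore fuse normally yet give fewer colonies. Complementation would rescue that defect too, so it cannot separate the explanations.

I would keep the design and add one precaution. For any mutant with reduced counts, particularly kar5, we should score cytoplasmic mixing by microscopy in 24-hour spots, using parents with different cytoplasmic fluorescent labels alongside wild type. Reduced mixing would support a cell fusion defect, whereas normal mixing would point to a later step. I am fairly confident the plating will identify useful candidates, and less sure how strongly nuclear fusion affects recovery here, but without that check we risk assigning a gene to the wrong stage of mating.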